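At a glance, extra electron density in a partly reacted enzyme crystal suggests a trapped intermediate. It may just be ordinary product, sitting in a pose that the model didn't allow. Building the intermediate removes the discrepancy while giving the wrong chemistry.

Similarly, a shortage of plant cells showing both of two viral reporter colours suggests few founding genomes. If the colours were wrongly assumed equally common, that low count matches the observation and is still false. Each assumption's error gets explained away as something interesting.

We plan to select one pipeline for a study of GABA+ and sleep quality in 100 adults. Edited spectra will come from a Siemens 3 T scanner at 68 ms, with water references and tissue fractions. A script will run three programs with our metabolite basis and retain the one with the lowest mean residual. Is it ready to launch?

The script rewards explaining everything with a restricted set of parts, which encourages misattribution. Macromolecules and an unrelated 3.2 ppm feature are excluded, like the true pose. GABA probably broadens over them, distorted like the founder count but upwards, and could obscure an association with sleep.

The lowest residual can select the worst measure of individual differences, so amend the script first.

1. Include a 3.0 ppm Gaussian (14 Hz, two protons), summed with GABA, over a stiff baseline.
2. Inspect group-mean components, preferring fits that leave 3.2 ppm uncovered despite residual peaks.
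3. Bootstrap rank correlations between grey matter fraction and water-referenced estimates without tissue correction, and distrust any clearly weaker program.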